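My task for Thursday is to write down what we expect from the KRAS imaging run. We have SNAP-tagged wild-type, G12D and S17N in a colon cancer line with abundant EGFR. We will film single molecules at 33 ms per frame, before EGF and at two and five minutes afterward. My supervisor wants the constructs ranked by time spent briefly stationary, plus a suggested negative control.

I should rank the constructs by their binding partners and use serum-starved wild-type as the control. Going by activity would put S17N last, but any slow partner can hold KRAS still. S17N binds exchange factor about five times more tightly than wild-type does, and stimulated SOS1 is trapped about twice as much as BRAF.

My rough guide is Σ pᵢfᵢ, where pᵢ is the time share of each free or bound state and fᵢ is its trapped fraction. I therefore expect S17N first, then G12D, then wild-type, although wild-type's early peak makes matched times essential.

I'll add SOS1 and BRAF dishes and image below one molecule/µm². I'll start with tracks of at least ten frames, a 50 nm radius and a five-frame minimum residence, checked against our localization precision, and divide trapped time by tracked time.

This ordering rests on one cell line, and findings elsewhere vary. I'll check ours for low GTP loading and SOS1 colocalization in S17N, then deplete SOS1 to see whether trapping falls.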